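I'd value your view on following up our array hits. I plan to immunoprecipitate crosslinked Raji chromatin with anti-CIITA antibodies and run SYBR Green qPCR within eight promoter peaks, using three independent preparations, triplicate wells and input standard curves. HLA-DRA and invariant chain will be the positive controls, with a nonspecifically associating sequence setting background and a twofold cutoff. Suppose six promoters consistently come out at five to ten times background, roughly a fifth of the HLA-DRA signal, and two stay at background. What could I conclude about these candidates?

Each promoter is compared with a different sequence in the same immunoprecipitate. Input curves correct for abundance and primer efficiency, and overall recovery cancels, but locus-specific stickiness does not. Active, open promoters can precipitate more readily than a background sequence. That could plausibly breach a twofold cutoff, but here it would have to give a consistent five- to tenfold excess at six promoters while sparing two others. General stickiness is therefore an unlikely explanation.

Antibody cross-reactivity would not cancel either, and could recur in both array and qPCR. It would require recognition of another protein concentrated at these sites. The implied 25- to 50-fold HLA-DRA enrichment shows that CIITA is recovered efficiently, although it does not prove exclusivity. Nothing here points to a second target, and loss of signal in the CIITA-deficient Raji derivative RJ2.2.5 would settle the matter.

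The six promoters can be reported as reproducibly enriched by anti-CIITA ChIP and as probable sites of CIITA association in Raji. The other two are unconfirmed at the amplicons tested. A fifth of the HLA-DRA signal need not mean a fifth of the occupancy, because CIITA crosslinks through DNA-bound partners. Calling these genes CIITA-regulated would additionally require expression measurements with and without CIITA.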